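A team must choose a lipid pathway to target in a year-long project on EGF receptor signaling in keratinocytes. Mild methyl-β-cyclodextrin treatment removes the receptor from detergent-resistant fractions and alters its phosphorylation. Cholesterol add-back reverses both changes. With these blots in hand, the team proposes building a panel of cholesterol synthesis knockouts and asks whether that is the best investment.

Measure phosphatidylcholine, sphingolipids and cholesterol in every condition before choosing.

**Why is rescue insufficient?** Added cholesterol may compensate for other extracted lipids, even when bulk cholesterol never fell.

**How should the team compare losses?** It should calculate 1 − treated/vehicle for each class, per milligram of membrane protein. Reports conflict, so these keratinocytes need their own check.

**What would justify the panel?** Selective cholesterol loss, corrected by add-back, would support it. Broader losses keep other pathways in contention, so the team should first see whether inhibiting cholesterol synthesis reproduces both changes.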